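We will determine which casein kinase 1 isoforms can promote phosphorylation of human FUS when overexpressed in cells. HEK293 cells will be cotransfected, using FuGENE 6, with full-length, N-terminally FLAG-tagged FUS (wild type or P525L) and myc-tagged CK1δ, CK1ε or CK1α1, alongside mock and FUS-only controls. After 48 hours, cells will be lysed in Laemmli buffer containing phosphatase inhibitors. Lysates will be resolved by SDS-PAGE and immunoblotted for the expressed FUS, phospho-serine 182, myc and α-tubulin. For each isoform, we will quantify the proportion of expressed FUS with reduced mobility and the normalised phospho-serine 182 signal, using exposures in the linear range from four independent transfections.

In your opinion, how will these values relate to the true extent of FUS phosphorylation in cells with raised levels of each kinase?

Direct lysis in Laemmli buffer with phosphatase inhibitors rapidly stops both kinases and phosphatases, so the blots should preserve the state of FUS at harvest. The FUS-only control establishes the contribution of endogenous kinases, myc shows how well each isoform was expressed, and linear exposures from four transfections support quantitative comparison.

The measured substrate carries a FLAG tag, which is acidic, and CK1 favours acidic or phosphorylated residues just upstream of its targets. Could the tag create the response? That preference operates over a few residues, whereas serine 182 lies about 180 residues away. The FUS N-terminal region is also disordered and already rich in serines and threonines, so an eight-residue tag has no fold to disrupt there and is unlikely to govern its multisite phosphorylation. The same tag is present with every kinase and in the FUS-only control. It should not change which isoforms score positive.

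The two measurements are complementary. The shifted proportion estimates how much FUS carries enough phosphate to migrate more slowly, with lightly modified molecules potentially remaining in the main band. Phospho-serine 182, normalised to total expressed FUS, gives the relative change at that site.

These values should faithfully track FUS phosphorylation in cells overexpressing each kinase. Reproducible increases over the matching FUS-only control will identify the isoforms that promote phosphorylation of wild-type or P525L FUS.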